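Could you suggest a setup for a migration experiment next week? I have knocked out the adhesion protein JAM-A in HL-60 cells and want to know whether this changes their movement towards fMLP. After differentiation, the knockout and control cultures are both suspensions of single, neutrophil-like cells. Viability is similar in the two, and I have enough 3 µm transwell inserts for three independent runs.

Most people would wash the cells and load them straight above the attractant, and that is right here. Immediate loading misleads when a protein restrains movement through junctions: dissociated controls cross before reconnecting and resemble knockouts. Such cells need dense seeding and starvation on the insert first. Yours live and migrate singly, so they have no junctions to rebuild.

Load equal viable numbers, put fMLP below at once, and include wells without attractant. Count migrated cells at the same time point, then divide knockout by control within each run.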